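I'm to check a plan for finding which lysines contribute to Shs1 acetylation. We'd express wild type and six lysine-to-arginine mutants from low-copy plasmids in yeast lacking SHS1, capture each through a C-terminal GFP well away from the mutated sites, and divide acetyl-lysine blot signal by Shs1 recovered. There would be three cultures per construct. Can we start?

Uneven plasmid expression is the standard complaint, but dividing by recovered protein covers that.

I'm more bothered that each mutation sits on top of a second alteration. A bulky addition can spoil an interaction even from a seemingly irrelevant position, concealing what the mutation does. With the cell-wall precursor lipid II, a dye at an apparently dispensable site can prevent visible clustering by an antibiotic, probably by getting in the way.

Distance won't protect us either. The Shs1 tail may be needed for acetylation elsewhere, and GFP there greatly reduces the signal. All seven constructs could look similarly faint, and I'd discard lysines that matter.

We need to rebuild first, and not with triple HA, which seems to suppress the signal too. I'll express every allele untagged in a Cdc11-GFP strain lacking SHS1 and purify through Cdc11. A 7.5% gel will separate Shs1 from Cdc3, empty vector will identify its band, and I'll normalise that band's signal as planned.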